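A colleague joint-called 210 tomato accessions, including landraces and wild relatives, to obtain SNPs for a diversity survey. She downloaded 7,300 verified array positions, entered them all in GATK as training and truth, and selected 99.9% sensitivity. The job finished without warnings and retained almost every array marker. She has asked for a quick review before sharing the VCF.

Review: Retaining those markers was guaranteed, because the tranche lowers its cutoff until they pass. Verified markers can still be badly called in her reads, so they may have taught the model to admit many false SNPs. She should extract their records from her raw calls and remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3. She should then recalibrate the raw callset with the survivors as both training and truth. The gain is not assured, so she should check clustering against stringent calls from high-coverage accessions.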